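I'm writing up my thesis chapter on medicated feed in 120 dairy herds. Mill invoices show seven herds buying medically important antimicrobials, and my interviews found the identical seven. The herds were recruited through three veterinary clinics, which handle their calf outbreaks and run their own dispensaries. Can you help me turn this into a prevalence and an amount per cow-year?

Those dispensaries are what catch my eye. A premix sold over a clinic counter generates no mill invoice, and producers may leave short outbreak treatments out of their answers. Your two sources could be overlooking the same herds, possibly about half of all buyers. That proportion is poorly established, so you need the clinic records themselves.

First, get prescriptions and sales from all three clinics and any other practice these herds use, including handwritten prescriptions and earlier ones still in force. Pair each prescription with a mill delivery or dispensary sale, and set aside those with neither as unfilled. Work backwards from deliveries too, as a few may lack prescriptions.

Your prevalence is the number of herds with a purchase or reported use anywhere, divided by 120. For amounts, kilograms of feed or premix × its concentration in mg/kg ÷ 1000 gives grams. Prorate to the study window and divide by cow-years, keeping ionophores separate.

Should the clinics decline, write "at least seven herds" and explain that products bought from veterinarians may be missing.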